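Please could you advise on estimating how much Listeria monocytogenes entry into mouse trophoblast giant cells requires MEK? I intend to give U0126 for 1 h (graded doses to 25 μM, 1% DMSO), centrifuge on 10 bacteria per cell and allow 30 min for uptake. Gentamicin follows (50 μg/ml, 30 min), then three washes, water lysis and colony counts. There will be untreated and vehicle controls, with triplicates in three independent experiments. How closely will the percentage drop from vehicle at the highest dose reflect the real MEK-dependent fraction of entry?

The colony count represents bacteria sheltered inside intact, attached cells, so I need to ask whether U0126 could change that number other than through entry.

My first thought is host cell death. Leaky cells would admit gentamicin and detached ones would wash away, both mimicking blocked uptake. But to manufacture a 50% drop, the drug would have to remove about half the cells. Exposure lasts only about two hours at most, U0126 at 25 μM is normally tolerated over that time, and differentiated giant cells aren't relying on division to maintain their numbers. The 1% DMSO is matched by the vehicle control. I'd expect a few percent loss at worst, as a rough estimate, which a look at the washed monolayers with a viability dye would confirm.

Next I wonder about the gentamicin step. Surviving extracellular bacteria would add a floor and shrink the apparent inhibition, but 50 μg/ml followed by three washes should leave few relative to uptake by these phagocytic cells. Any slight intracellular killing should affect both arms proportionally. With only an hour between infection and lysis, there is also little time for differences in intracellular growth to masquerade as differences in entry.

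Finally, does the top dose represent MEK inhibition? An hour at 25 μM should suppress MEK1/2 signalling almost completely. Some off-target activity is possible, but the dose series addresses that: an effect developing over low micromolar doses and levelling off fits MEK, whereas one appearing only at 25 μM would be less convincing.

I'd expect the percentage drop from vehicle to be a good approximation of the MEK-dependent fraction of entry under these conditions, with ordinary plating scatter probably exceeding any of these biases. A 60% drop, for example, would mean that roughly 60% of entry in that 30-minute window requires MEK.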